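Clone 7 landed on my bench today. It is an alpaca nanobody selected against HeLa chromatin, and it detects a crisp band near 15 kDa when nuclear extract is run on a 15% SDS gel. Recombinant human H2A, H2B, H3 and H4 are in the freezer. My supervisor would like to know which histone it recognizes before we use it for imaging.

Asking which histone assumes that there is just one. A nanobody can give this band while binding only the H2A–H2B dimer, probably because the overlapping histones pair up again after transfer. That is known from a single nanobody, but checking costs me three wells.

Beside the extract, I'll run H2A, H3, H2B and H4 in that order, so spillover won't unite partners. After a gap come the lanes that matter most: H2A plus H2B, H3 plus H4, and all four. Mixtures will be equimolar, with about 0.5–1 µg of each histone, matching its solo lane. I'm sticking with the 15% gel and the same transfer, with a Ponceau check and a detection-only strip.

Signal from one histone means that it is enough. Signal from a pair whose members are blank means that binding depends on both. In that case I'll soak separately blotted histones in soluble partner or buffer, wash and probe, and only partner-treated strips should react. I'll also compare singles, dimers, tetramers and nucleosomes by ELISA. Modifications and variants can wait until assembled complexes have failed too.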